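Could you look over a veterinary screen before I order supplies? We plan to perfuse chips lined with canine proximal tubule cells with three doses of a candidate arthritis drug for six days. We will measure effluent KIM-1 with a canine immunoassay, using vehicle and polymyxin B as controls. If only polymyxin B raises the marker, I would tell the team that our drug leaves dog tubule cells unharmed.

In human tubule chips, some compounds kill cells without clearly raising KIM-1 even while polymyxin B raises it, so that control cannot validate your drug's negative result. That is reason to check your canine chips. At the endpoint, stain the same chips at every dose with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count dead cells and total nuclei against vehicle, since detached cells escape staining. Measure the drug in inlet medium and effluent by LC–MS/MS. Report no detectable injury only if KIM-1 and counts are both negative and exposure is confirmed.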